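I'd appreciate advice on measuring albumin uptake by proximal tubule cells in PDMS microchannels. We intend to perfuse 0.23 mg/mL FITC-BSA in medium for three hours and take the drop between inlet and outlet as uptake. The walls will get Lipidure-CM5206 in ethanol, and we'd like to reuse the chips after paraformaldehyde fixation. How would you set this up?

Change the coating solvent to 1:9 (v/v) absolute ethanol/chloroform, with 0.5 wt% polymer. Ethanol-coated PDMS can retain albumin like uncoated PDMS, and you would credit that loss to your cells. The mixture cuts this binding. Use a fume hood for the toxic chloroform, and check that a spare chip withstands brief swelling. Dry completely, then autoclave for 20 min at 120 °C. Blocking persists through several rounds of fixation, ethanol washing and heat sterilisation, so reuse chips while monitoring cell health, and make the whole set with the mixture.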